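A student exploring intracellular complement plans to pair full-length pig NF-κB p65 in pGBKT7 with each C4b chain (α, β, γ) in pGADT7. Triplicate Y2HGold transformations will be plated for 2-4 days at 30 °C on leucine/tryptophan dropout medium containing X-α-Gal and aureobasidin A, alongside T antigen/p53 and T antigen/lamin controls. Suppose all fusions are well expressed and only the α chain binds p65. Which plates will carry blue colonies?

Growth without leucine and tryptophan requires only that both plasmids are present. Growth on aureobasidin A and blue colour additionally require the Gal4-responsive reporters AUR1-C and MEL1. These report binding only if neither fusion can activate transcription alone.

A C4b prey could in principle activate the reporters without a partner. However, pGADT7 supplies an activation domain with no DNA-binding domain, so the complement chain would have to reach both promoters itself or stick to the Gal4 portion of the bait. There is little reason to expect either.

The bait is a different matter. Full-length p65 is a transcription factor with strong C-terminal acidic transactivation domains that function in yeast. In pGBKT7 it is fused to the Gal4 DNA-binding domain, which places those domains directly at the reporter promoters. The bait is therefore a complete activator, and with good expression its output should comfortably exceed what is needed for aureobasidin resistance and blue colour. Neither T antigen control contains p65, so both can behave perfectly without revealing this.

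Blue colonies should therefore appear on all the p65 plates, with the α, β and γ chains alike, even though only α binds. The T antigen/p53 plates should also carry blue colonies, while the T antigen/lamin plates should show essentially no growth. Any difference in shade among the three chains would be unreliable evidence of binding.

The student should first test pGBKT7-p65 with empty pGADT7, which is also expected to grow blue. The simplest remedy is to move p65 into pGADT7 and use the C4b chains as baits, checking each against empty prey vector. Alternatively, the Rel homology region of p65, roughly its first 300 residues, could serve as bait after the same check, although that would miss binding to the deleted C-terminus.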